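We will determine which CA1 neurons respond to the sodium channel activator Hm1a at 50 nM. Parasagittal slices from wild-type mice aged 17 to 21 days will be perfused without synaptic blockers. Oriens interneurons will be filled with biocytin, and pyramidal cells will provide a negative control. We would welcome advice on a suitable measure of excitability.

This aim requires a negative result to be meaningful, yet leaves the test input open. A system can look indifferent to a treatment when the input sidesteps the part that changed. Long somatic current steps probably do this by bypassing dendritic amplification. Their spike counts can remain steady in Hm1a, so you could overlook the interneuron response and wrongly certify your control.

Please specify synaptic drive at about 50% spike probability. With each cell near −60 mV, set Schaffer collateral stimulation to give four to six spikes in ten trials at 1 Hz. Repeat at the identical intensity in drug, and report the change in probability.

Expect an increase in pyramidal cells as well as interneurons, even with inhibition working. You wouldn't predict this from the enrichment of the drug's target, NaV1.1, in interneurons. Treat pyramidal cells as a second test group, and use time-matched vehicle recordings as the negative control.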